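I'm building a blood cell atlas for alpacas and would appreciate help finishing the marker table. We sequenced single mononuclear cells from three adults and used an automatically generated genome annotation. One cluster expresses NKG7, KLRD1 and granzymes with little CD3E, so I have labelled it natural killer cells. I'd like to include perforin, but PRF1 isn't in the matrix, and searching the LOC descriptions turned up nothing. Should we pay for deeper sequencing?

Hold off, because more reads cannot supply a symbol that the annotation lacks. Your searches would also miss perforin if it carried an unrelated gene's name and description. This appears to have happened to horse tryptase, which is listed as RET in one annotation. Whether it has happened in alpaca needs testing.

Start from the cluster you have already identified and order its markers by fold change. Look near the top for familiar genes that seem out of place in a cytotoxic lymphocyte.

Then retrieve those genes' proteins from your exact reference and align them with human perforin. This matters most, since an odd name alone proves nothing. A convincing candidate should be roughly 550 residues long and match throughout, including the MACPF and C2 domains.

Plot any match under its current symbol and check that it follows NKG7 and the granzymes. Enter it as probable perforin, with the annotated name alongside, and update the mapping before orthologue or pathway analyses. If nothing matches, rename nothing and check whether the gene model is missing.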